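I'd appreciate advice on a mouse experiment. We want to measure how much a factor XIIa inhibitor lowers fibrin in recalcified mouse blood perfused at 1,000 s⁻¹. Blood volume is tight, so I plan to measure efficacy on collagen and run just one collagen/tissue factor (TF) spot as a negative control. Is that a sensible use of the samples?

Plan to measure efficacy on collagen/TF too. In human blood at that shear, blocking factor XIIa with corn trypsin inhibitor (CTI) removes more fibrin, in absolute terms, there than on collagen, which scarcely clots. Findings vary between labs, and transfer to mice is unproven. Collect about three independent samples with and without CTI, starting at 40 µg/mL, and run both surfaces in duplicate. Check whether the drop on TF is larger, beyond duplicate variation. Unless that pilot disagrees, make collagen/TF a primary surface instead of your negative control.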